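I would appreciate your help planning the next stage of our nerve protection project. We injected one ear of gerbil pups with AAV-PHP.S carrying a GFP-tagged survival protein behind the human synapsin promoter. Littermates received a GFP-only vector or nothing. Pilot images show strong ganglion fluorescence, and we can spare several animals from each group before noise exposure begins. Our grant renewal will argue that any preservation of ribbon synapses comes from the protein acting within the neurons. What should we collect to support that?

Your argument first needs a count of expressing inner hair cells (IHCs). Neonatal delivery of this capsid can label most of them even with the synapsin promoter, potentially placing your protein on both sides of the synapse. Ganglion images cannot exclude that, and thin sections along the modiolus include too few IHCs.

**Prepare the tissue.** Take both ears from each spare animal. Fix for an hour in 3.7% formaldehyde and decalcify for a week in 0.12 M EDTA.

**Get the orientation right.** Everything depends on 220 µm vibratome slices cut perpendicular to the modiolus, which display IHC rows together with their innervating neurons. Advance at 0.02 mm/s with 0.6 mm amplitude, and select one such slice from each turn.

**Stain.** After two hours in 16% goat serum and 0.6% Triton, incubate for three days at 4°C in chicken anti-GFP and rabbit anti-calretinin, both 1:500, with guinea pig anti-parvalbumin at 1:200. Parvalbumin identifies the neurons, while calretinin marks IHCs and a neuronal subset. Allow two days for secondaries before clearing and mounting in FOCM.

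**Measure.** At 40×, collect confocal stacks 30 µm deep, with 1 µm spacing in the ganglion and 3 µm at the IHCs. Obtain total and GFP-positive densities per ganglion volume and per 100 µm of row. Set the IHC threshold two standard deviations above mean non-neural background.

**Account for losses.** In each population, divide total density by untreated density for survival, positive by total for transduction, and positive by untreated for yield. Injected ears may already lack half their neurons or more before any noise exposure.

**Decide.** If IHCs are labelled, protection alone cannot establish a neuronal mechanism. You would need delivery shown to spare them. A lower dose is worth testing, although its benefit is unproven. Present knowledge covers few gerbils and one titre, so repeat these counts after any change. Excluding glia and outer hair cells will take additional markers.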